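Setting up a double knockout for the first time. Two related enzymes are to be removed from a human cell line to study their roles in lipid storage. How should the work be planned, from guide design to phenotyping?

Make both single knockouts alongside the double to reveal redundancy.

1. Confirm expression of both enzymes and their paralogues in your own stock by RT-PCR and immunoblot against an expressing line, since stocks can differ. Switch lines if a target is silent. Check copy number and essentiality in DepMap.
2. Choose two or three guides per gene in shared coding exons, at or before the catalytic region, avoiding matches to the paralogue.
3. Electroporate Cas9 RNPs, sequence after three days and combine the best guides.
4. Phenotype the pools, then isolate three clones per genotype, including mock-edited controls. Verify every allele and protein loss, and freeze early. Reblot the remaining family members, which sometimes rise or fall.
5. Compare cells with and without 200 µM BSA-bound oleate overnight, using BODIPY 493/503 and a triglyceride assay. Match confluence and serum lot.
6. Rescue with each enzyme separately.

Allow three to four months. Edit sequentially if efficiency is low or the genes are neighbours, and use inducible knockdown if doubles die.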